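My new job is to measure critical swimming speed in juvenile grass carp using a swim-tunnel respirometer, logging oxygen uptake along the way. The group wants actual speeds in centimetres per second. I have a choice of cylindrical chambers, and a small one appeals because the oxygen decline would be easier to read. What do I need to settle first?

I need to settle how much of the bore the fish fills. In square flumes narrowed by inserts, 16 cm grass carp score nearly a quarter lower at 9% than at 2%, despite ample tail room, and the usual correction repairs only about a fifth of that. Round chambers may behave likewise, so staying below 10% won't satisfy me. My reference bore needs fifty times the fish's area, which is π × depth × width / 4. I'll randomize matched fish between that and a chamber under 5%. Unless the confidence interval excludes an important gap in corrected speed, I'll use the reference.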